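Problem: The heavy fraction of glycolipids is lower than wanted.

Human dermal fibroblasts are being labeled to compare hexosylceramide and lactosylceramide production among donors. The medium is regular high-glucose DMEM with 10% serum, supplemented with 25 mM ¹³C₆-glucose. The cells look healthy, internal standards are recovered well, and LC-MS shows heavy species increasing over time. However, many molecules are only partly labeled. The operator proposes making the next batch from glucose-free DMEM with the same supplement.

Go ahead with the glucose-free base. Removing glucose is a concern when fibroblasts are traced with ¹³C₆-galactose. In that setting, low-glucose and glucose-free media reportedly yield much less labeling, probably because galactose cannot replace glucose as fuel, although the evidence is sparse.

Here the supplement is itself glucose at 25 mM. The cells use it just as they use ordinary glucose, so they will remain fully supplied. The unlabeled glucose in the present base merely dilutes the tracer by about half and doubles the total sugar concentration. The standard remedy for dilution therefore applies.

1. Dissolve ¹³C₆-glucose to 25 mM in glucose-free DMEM and filter-sterilize it. Match glutamine and other supplements to the normal growth medium.
2. Use dialyzed serum if the cells tolerate it, since ordinary serum brings in some unlabeled glucose. Give every line the same serum.
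3. Plate the lines at equal density and let them attach overnight. Reserve some wells for matching medium made with unlabeled glucose.
4. Rinse away the old medium and add the warm labeling medium immediately.
5. Harvest all lines at the same series of times, measure protein, and extract equal amounts with internal standards.
6. Record the whole isotope envelope of each lipid. Every fully labeled hexose adds 6.02 to a singly charged ion, and glucose carbon can also enter the ceramide, producing further peaks.
7. Correct for natural isotope abundance using the unlabeled wells. Divide the summed labeled signal by the total signal to obtain the labeled fraction, and also calculate labeled amount per milligram of protein.

To confirm the fix, run a few wells in the old medium alongside the new. The envelope should move toward heavier species while protein per well stays similar. Some unlabeled lipid will remain because it was made before labeling began. Treat differences between donors as relative unless precursor enrichment has also been measured.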